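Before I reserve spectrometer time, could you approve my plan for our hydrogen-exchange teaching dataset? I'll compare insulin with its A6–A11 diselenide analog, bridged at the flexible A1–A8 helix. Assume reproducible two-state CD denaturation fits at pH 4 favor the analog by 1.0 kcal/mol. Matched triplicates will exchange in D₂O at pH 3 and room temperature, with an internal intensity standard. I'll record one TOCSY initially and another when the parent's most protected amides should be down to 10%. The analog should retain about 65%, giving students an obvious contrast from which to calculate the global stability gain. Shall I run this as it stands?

The arithmetic holds: 1.0 kcal/mol corresponds to about 5.4-fold slower exchange, leaving 65% when the parent reaches 10%. It assumes, however, that the entire CD stability difference applies to the opening that exposes the slowest amides.

At pH 3, chemical exchange is slow enough that protection should reflect opening equilibria. The shift from pH 4 affects similar ionizable groups in both proteins, so much of its effect should cancel, and the internal standard handles intensity drift. Insulin self-association at NMR concentrations is less easily dismissed, because it can add protection of its own.

The larger issue is what the diselenide changes. Its longer bonds and bulkier atoms alter packing around the flexible A1–A8 helix, which contributes to the CD signal being fitted. The most protected amides are expected mainly in the central B-chain helix and the C-terminal A-chain helix, near the A20–B19 disulfide. Ordering the flexible segment could shift the denaturation curve while scarcely changing how often that core opens in water. A reproducible two-state fit does not prove that these regions unfold together, and the denaturant-unfolded state need not match the state from which exchange occurs.

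There is thus a substantial risk that the analog's slowest amides will also fall to near 10%, with any extra protection concentrated near the bridge. Those faster sites would probably have exchanged in both samples before the second TOCSY, leaving students little contrast. The size of the shortfall is uncertain, but 65% is not a safe expectation.

The plan should not run as it stands. First collect one pilot pair under matched, predominantly monomeric conditions, with spectra at roughly doubling intervals from the earliest feasible time. Then choose the teaching time points from those curves, and have students calculate protection residue by residue, calling the gain global only if the core amides slow together.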